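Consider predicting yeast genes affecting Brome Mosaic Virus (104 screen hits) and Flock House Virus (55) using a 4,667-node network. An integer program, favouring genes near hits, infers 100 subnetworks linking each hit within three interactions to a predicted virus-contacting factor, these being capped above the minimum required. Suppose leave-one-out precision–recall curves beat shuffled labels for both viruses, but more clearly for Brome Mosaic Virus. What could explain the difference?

I notice first that the method predicts a hidden hit from the hits that remain. Brome Mosaic Virus leaves 103 to work with and Flock House Virus only 54. With nearly twice as many on the same network, a hidden hit is more likely to have a known neighbour or to lie on a path serving other hits.

Could the cap on virus-contacting factors create the difference instead? The true number is unknown, and changing the cap will change some of the genes included. However, it sits above the minimum needed for each virus, and the same rule should apply to the shuffled runs. To explain the gap, it would have to systematically reorder hits and non-hits for one virus. Since scores depend on nearby hits and inclusion is averaged over 100 solutions, I expect it mostly to swap marginal genes. Trying a few caps would check that, but it is an unlikely main cause.

I also need to ask what shuffling cancels. Chance precision rises with the proportion of hits, so with similar numbers of negatives, Brome Mosaic Virus starts nearly twice as high. Each virus's own shuffled curve accounts for that baseline, although equal fold enrichment would still look like a wider absolute gap. Ordinary shuffling also doesn't preserve the hits' connectivity, but nothing given suggests that this differs much between viruses.

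My likeliest explanation is that the larger Brome Mosaic Virus hit set samples its host pathways more densely, giving better predictions and a less noisy curve. Its hits may also be more tightly clustered or better covered by known interactions. Both screens appear to carry network signal, and the gap needn't reflect different viral biology. I would repeatedly subsample the 104 hits to 55, matching prevalence: a shrinking gap would point to hit number, and a persistent one to clustering or coverage.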